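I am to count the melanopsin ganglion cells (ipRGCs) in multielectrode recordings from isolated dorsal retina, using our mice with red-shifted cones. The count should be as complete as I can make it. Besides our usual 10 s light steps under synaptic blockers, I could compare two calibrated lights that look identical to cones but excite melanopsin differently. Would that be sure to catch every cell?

Blockade with 10 s steps is routine, but it can miss about two thirds of putative ipRGCs. Is my addition a guarantee? No. It can find an almost separate population, but currents too weak to alter spiking stay invisible. Limited evidence also suggests that a third of positives could be false.

I'll run the cone-matched comparison before the drugs and count units passing either test. Since labs get different results, I'll pilot it in a few retinas, and keep it only if its extra units outnumber chance passes with shuffled trial labels.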